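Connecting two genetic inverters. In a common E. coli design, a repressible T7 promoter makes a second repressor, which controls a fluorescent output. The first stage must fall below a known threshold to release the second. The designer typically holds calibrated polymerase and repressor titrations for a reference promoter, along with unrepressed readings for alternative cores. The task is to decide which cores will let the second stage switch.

The connection depends on the first stage's lowest output. Standard repression curves place this at background for every core, and so approve connections that fail. The real floor rises with drive x = T/K_A, the polymerase level divided by the core's activation constant:

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx.

Check the assembled promoters for activity without polymerase. Fit background β, maximum α, exponent m and the reference K_A to the polymerase titration, and derive other K_A values from subsaturating, unrepressed readings. The repressor titration gives K_R and n. Its plateau, provided repressor level R is still increasing, gives δ = (floor − β)/x. These three values carry across cores sharing the operator arrangement.

For a threshold L in the same units as G, accept only cores with K_A > δT/(L − β). Additional repressor cannot rescue the rest, since tenfold more drive leaves about tenfold more leak above background. Confirm that the on state also clears the threshold, and verify the floor with a contrasting core and a second polymerase level.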